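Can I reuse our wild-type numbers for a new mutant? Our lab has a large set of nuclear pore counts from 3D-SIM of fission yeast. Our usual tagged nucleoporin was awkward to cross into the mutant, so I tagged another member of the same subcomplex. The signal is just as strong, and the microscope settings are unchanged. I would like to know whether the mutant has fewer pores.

**Best answer:** You need a wild type carrying the new tag. Counts can shift reproducibly with the nucleoporin, and matching signal strength or subcomplex offers no protection. A lower number alone therefore proves neither pore loss nor a faulty tag.

Establish the new baseline over independent replicates, with the old strain alongside. In every session, divide mutant densities (spots per nuclear surface area) by the mean of stage-matched, identically tagged wild-type cells, and report those ratios. The offset is unexplained and the evidence is narrow, so let your two wild types show its size.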